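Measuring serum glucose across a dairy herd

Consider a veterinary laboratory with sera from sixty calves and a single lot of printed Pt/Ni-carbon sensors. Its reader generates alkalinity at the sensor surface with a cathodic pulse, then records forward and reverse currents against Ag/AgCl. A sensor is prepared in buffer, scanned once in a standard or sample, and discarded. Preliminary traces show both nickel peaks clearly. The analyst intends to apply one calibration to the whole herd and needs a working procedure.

A shared calibration requires standards and samples to meet equivalent surfaces. That requirement can fail when one Pt/Ni sensor scans glucose repeatedly. Its response declines, possibly through gluconate binding to oxidized nickel, and it needs a hold near −0.2 V for about 60 s between scans in addition to the strong cathodic pulse. In this laboratory, however, each sensor is discarded after one sample. Products cannot affect a later reading, so the analyst can use an ordinary lot calibration without cleaning between samples.

First, condition each sensor with five cycles in fresh, glucose-free buffer. The background should diminish as the nickel peaks sharpen.

Second, mix one volume of serum with four volumes of neutral buffer. This step matters greatly, because undiluted serum can read several times too low, and a stronger pulse will not rescue it.

Third, leave the solution still and apply −0.9 V for 20 s. Sweep at once from 0 to +0.8 V and back, initially at 50 mV/s. Save the trace and discard the sensor.

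Fourth, divide the anodic current near +0.7 V by the cathodic current near +0.5 V and take the absolute value, R. Because glucose uses up NiOOH, the reduction peak continues to respond after the oxidation current levels off. The ratio therefore extends the working range into the low millimolar region, at some cost in detecting very small concentrations.

Fifth, treat standards identically, each on its own sensor, and fit R = a + bc over the range of concentrations c that proves linear for this lot. Serum glucose is then 5(R − a)/b. Dilute any sample above the range further, read it on a new sensor, and adjust the factor.

Finally, run blanks, spiked sera, and replicate sensors to check background, recovery, and manufacturing scatter. If these are acceptable, the one calibration serves the whole herd.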